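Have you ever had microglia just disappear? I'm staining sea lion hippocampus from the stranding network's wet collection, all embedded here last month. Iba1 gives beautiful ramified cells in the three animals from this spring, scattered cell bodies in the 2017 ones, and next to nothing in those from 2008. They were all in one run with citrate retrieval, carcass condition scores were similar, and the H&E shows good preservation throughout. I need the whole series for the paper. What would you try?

This pattern points to time in formalin. The microglia are very likely still there, but years of fixation have masked Iba1, which can happen while the H&E stays excellent. Old formalin can also turn acidic and damage antigens permanently, so check the jars' pH and records.

I'd pilot one animal from each year, in this order:

- Compare your citrate with Tris-EDTA pH 9 for 20 and 40 minutes at 95 to 97°C. Use well-baked, charged slides, because alkaline retrieval lifts sections. Try a pressure cooker if that falls short.
- Incubate the primary overnight at 4°C, at your usual and double concentration, with polymer detection. Add tyramide if processes remain faint, alongside a no-primary control.
- Try an Iba1 antibody against a different epitope. PU.1 is another option for counting, but gives no morphology and needs validating on your spring animals.

Judge recovery by fine processes in a region away from any lesions. If they return, masking was the problem. If nothing helps, ask whether paraffin blocks were made at the original necropsies. Those usually preserve antigens far better than wet tissue and may be your best route to the whole series.

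For the paper, report fixation duration and compare microglial density or shape only where recovery is convincing. Iba1 can stay weaker despite retrieval or a new antibody, so match groups for fixation time or include it as a covariate. The loss varies between labs, so check yours by plotting intensity against years in formalin. The oldest animals can still contribute to the H&E pathology.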